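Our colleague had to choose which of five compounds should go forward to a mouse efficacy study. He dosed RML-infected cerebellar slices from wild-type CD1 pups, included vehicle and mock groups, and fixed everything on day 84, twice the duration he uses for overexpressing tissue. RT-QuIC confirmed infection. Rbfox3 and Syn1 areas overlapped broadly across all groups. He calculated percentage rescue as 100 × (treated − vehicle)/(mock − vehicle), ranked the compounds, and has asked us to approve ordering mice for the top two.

The order should wait, because this ranking is unlikely to reflect protection. Its denominator is the damage caused by infection, and with mock and vehicle overlapping, that is close to zero. Small staining differences then become large, arbitrary percentages. The overlap is expected: wild-type slices run at roughly the living animal's pace, reaching peak prion load near week 11 but showing detectable loss only around week 20. All five compounds remain candidates.

We recommend repeating the screen as follows.

1. Set the dates by neuronal loss in CD1 mice with RML. Harvest on days 28, 56, 84, 112, 140 and 168, with most replicates at the last two. Rank on day 168. This is the change that matters most.

2. Secure supplies for 24 weeks, a span that good cultures tolerate. At 1 mL three times weekly, each insert needs 72 mL of dosed medium before overage. Start a backup batch as well.

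3. Track the plateau in infected vehicle slices. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. The fit reaches 95% of M at h + ln(19)/k. Check it against protease-resistant prion protein, which can diverge late, and provisionally expect degeneration nine to ten weeks afterwards.

4. Quantify both markers as stained area in granule layer confocal projections, averaging three fields per slice. Neither quiet glial markers nor overlapping groups on days 84 to 112 justify stopping.

5. Require a clear deficit in infected vehicle slices against age-matched mocks. Then calculate rescue with confidence intervals and choose the compounds. Without that deficit, report the screen as inconclusive.

The evidence for this timing is sparse, and it has not been shown that any compound can prevent this late loss. He should shorten later screens only if his own time course reveals earlier damage.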